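To rank gene constructs for making the bioplastic PHB, researchers infiltrate them into leaves and measure the polymer. Fluorescent reporters peak within three to five days, but working constructs can look inactive then. Polymer is measurable on day thirteen, after a second infiltration, probably in part because it builds up slowly.

Similarly, frog oocytes given mRNA for the channel polycystin-2 seem electrically silent after the few days that other channels need. Currents emerge at about a week, possibly as protein gathers at the surface. Both tests are timed by something quicker than their subject.

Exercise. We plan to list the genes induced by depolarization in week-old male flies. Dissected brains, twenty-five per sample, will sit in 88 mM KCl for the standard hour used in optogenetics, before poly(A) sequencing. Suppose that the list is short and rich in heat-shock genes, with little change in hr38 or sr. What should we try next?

Solution. Here too the endpoint belongs to another procedure, so a response still under way could pass for a failed one. Optogenetics sets the pace, as the reporter and the ordinary channels did, and KCl-induced mRNA trails behind. We might wrongly decide that potassium merely stresses the tissue.

KCl does induce activity genes, but for unknown reasons it needs about 90 minutes. Unlike the leaves, the brains require no second dose. Repeat with 90 minutes of unbroken exposure, lowering NaCl to offset the KCl, and lyse at once. Include time-matched saline and freshly dissected controls, and check for stronger hr38 induction by qPCR before sequencing again.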